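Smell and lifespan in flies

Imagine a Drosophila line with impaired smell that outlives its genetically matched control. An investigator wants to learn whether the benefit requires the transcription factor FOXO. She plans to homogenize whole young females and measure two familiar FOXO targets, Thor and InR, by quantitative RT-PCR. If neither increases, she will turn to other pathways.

Target abundance and genetic requirement are separate questions. In the C. elegans sensory mutant daf-10(m79), the standard targets sod-3 and mtl-1 are not elevated in whole young adults at 20°C, yet the worm's FOXO, DAF-16, is needed for most of the extra lifespan. That finding does not tell us how flies behave, but a similar mismatch would lead this investigator to abandon a necessary factor.

The appropriate design has four genotypes in a common background: control, smell mutant, foxo null and double mutant. Keep sex, diet and temperature the same, and calculate from mean lifespans:

Gain with FOXO = (smell mutant / control) − 1

Gain without FOXO = (double mutant / foxo null) − 1

The second denominator matters because losing FOXO can shorten life by itself. Comparing the double only with the smell mutant would confuse that general cost with loss of the benefit.

A smaller second gain indicates partial dependence, and a gain of zero indicates complete dependence. Neither demonstrates increased FOXO activity. The investigator should set FOXO aside only if the proportional gain survives its removal intact.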